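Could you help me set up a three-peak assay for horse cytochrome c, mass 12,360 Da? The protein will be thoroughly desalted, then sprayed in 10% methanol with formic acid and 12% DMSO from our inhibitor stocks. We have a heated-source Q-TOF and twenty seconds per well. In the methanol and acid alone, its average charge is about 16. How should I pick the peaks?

Sodium adducts are the usual concern with narrow windows, but your desalting deals with those.

What matters more is that your only charge figure belongs to a different liquid from your samples. Charge depends on the spray solvent as well as the protein, so peaks that dominate in one mixture can be minor in another. Here, windows centred on 16+ may sit too high in charge and waste sensitivity.

Although DMSO evaporates slowly, 5–15% can reduce charge even on acid-unfolded proteins, by two or three at the upper end. Not every lab finds this, so verify it. Multiplying 16 by 0.85–0.9 gives a starting guess near 14+. Infuse a control containing exactly 12% DMSO at your final source settings, record the full envelope, and take the three adjacent states with the largest sum. Convert with m/z = 12,360/z + 1.007. Confirm that the tallest peak is included and that moving one charge either way doesn't improve the sum.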